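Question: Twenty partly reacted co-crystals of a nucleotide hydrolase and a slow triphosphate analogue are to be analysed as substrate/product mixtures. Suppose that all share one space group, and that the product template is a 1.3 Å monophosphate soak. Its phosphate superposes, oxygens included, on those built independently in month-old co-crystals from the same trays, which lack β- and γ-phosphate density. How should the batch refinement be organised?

Model answer: One template will constrain every fit, so any flaw would spread into all twenty results. Scattering fits to sugar-surfactant emulsions similarly overstate interfacial area, probably because the assumed profile omits a layer. The crystallographic danger arises when added product relaxes while product formed in place keeps its post-inversion pose. The stranded oxygen peak then resembles an intermediate.

That requires two different poses. The month-old co-crystals show what the completed reaction leaves behind, and they agree with the soak, so either is a valid reference.

Use the soaked template throughout. For each dataset, estimate substrate occupancy q from the leaving-group density, assign 1 − q to product, and refine with both phosphates tetrahedral.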